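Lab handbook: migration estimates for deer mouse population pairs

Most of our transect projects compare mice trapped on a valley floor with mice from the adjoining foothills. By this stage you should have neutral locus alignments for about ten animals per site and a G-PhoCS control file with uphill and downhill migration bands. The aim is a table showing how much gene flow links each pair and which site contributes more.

1. **Start three or more chains with different seeds.** A single chain can look converged while another finds the opposite asymmetry.
2. **Convert each to Nm = M × θ / 4.** Use the mutation-scaled migration rate and the destination's θ, because Nm counts effective arrivals.
3. **Mark the pair "high gene flow, direction unresolved" if either value tops roughly 1.** Both numbers can then shift or swap between runs, probably because the mice are nearly panmictic. Lower, repeatable estimates can keep their directions and intervals.
4. **Remove that mark only after chains agree and simulations pass.** Match your sizes, split time and sampling, simulating one-way and symmetric flow at Nm of 0.01, 0.1, 1, 2 and 10. Replicated fits with your settings must get direction right and leave symmetry intact. The cutoff is approximate, so your own design needs testing.
5. **List every run.** Pooling conceals disagreement. Label a highest-run summary as a maximum, since it skews high.
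6. **Confirm heavy exchange with FST or ancestry tracts.** Neither depends on where a chain settled.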